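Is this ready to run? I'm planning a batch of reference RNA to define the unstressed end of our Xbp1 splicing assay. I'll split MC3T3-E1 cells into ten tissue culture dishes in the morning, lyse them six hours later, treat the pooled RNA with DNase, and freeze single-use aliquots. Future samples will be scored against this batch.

**Best answer:** People usually ask about genomic DNA contaminating the PCR, but your DNase step addresses that.

What would stop me is that your definition of normal comes from cells you've only just manipulated. Cells change quickly under routine handling, whether or not the tube says "untreated". Yeast mutants lacking trehalose offer a warning: simply diluting them in saline kills some, probably osmotically, so even the reference count is wrong. Your split is the corresponding step. It will push the reference upward, making mildly stressed samples look normal for as long as the aliquots last.

Change the timing first. MC3T3-E1 cells splice a substantial share of their Xbp1 after passaging alone, and six hours is about the maximum. This goes with attachment and spreading, so an enzyme-free lift won't rescue it. Leave the dishes at least 24 hours to regain baseline, seeding lightly because the cells double roughly daily. Before pooling, compare the spliced fraction, S/(S + U), with that of a subconfluent culture untouched for about 48 hours. If yours is higher, lengthen the wait.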